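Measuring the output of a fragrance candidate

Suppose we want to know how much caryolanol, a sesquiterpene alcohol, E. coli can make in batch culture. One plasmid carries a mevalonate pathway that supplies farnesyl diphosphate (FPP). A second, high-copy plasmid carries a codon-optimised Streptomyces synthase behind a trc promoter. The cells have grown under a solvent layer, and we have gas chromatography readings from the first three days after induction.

Reporting these readings as the system's capacity could understate it about threefold. Despite good codons and many gene copies, trc may provide too little synthase. FPP then accumulates and inhibits mevalonate kinase, probably slowing its own supply as well.

A fair estimate starts with the synthase alone under T7 on a ColE1-type plasmid. The host must be a DE3 lysogen, which provides T7 RNA polymerase. The upstream genes stay moderately expressed, under lacUV5 on a medium-copy p15A plasmid. Grow the trc construct alongside, with the same host and upstream plasmid, at several IPTG concentrations. Sample at 24, 48 and 72 hours, correct for evaporation, and calculate:

Titre = overlay concentration × overlay volume ÷ aqueous volume.

A higher titre, together with more soluble synthase and less intracellular FPP, indicates that the last step was limiting. Only then is it worth refining the medium.

The evidence extends to few enzymes. Bacterial synthases may triple their output while a plant enzyme may gain only a fifth, so each needs its own control.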